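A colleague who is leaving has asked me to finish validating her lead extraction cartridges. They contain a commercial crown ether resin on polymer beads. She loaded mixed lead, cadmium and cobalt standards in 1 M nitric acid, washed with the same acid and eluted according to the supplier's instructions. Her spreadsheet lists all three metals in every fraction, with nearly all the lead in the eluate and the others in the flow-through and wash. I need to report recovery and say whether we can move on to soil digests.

These numbers come from each metal dividing itself between the liquid and whatever binding sites the packing offers, so I should ask which sites are present. With an aptamer on Sepharose in dilute buffer, the DNA backbone and support collect divalent metals regardless of sequence. Good recovery can then overstate recognition, and I would load and wash in 5 mM MgCl₂ at pH 6.0 beside a control DNA cartridge.

Her packing is a crown ether resin used in strong acid. It has no DNA, and there is no claim about sequence to test. Nitric acid is the intended medium, because lead is extracted as a crown complex accompanied by nitrate. I will keep her conditions and read the fractions at face value.

For each metal, I will calculate percentage recovery as 100 × concentration × fraction volume / mass loaded, after blank subtraction, and confirm that the fractions add up to about the amount applied. She measured cadmium and cobalt directly, so their removal is established. We can proceed to spiked digests and a certified soil.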